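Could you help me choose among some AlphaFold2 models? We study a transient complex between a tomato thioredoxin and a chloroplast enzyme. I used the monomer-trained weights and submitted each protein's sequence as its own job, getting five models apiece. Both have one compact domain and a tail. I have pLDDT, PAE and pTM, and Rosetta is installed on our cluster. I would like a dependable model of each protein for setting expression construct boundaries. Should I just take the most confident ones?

Yes, sort each protein's models by mean pLDDT and start from the highest. That score estimates local structural accuracy, which is what you need.

Confidence becomes a second choice when monomer-trained AlphaFold2 is given two chains together, with unpaired alignments, and you must judge the docking. Both chains can fold well in a wrong pose. There, interface energy after constrained relaxation tends to separate near-native from incorrect models better than even interface pLDDT or pTM, although labs report mixed results and it needs checking on solved complexes.

You submitted each sequence as its own job. Your files contain one chain each, so there is no docking to be wrong and no cross-interface energy to calculate. The ordinary procedure applies.

1. Confirm that the top model also scores well over the domain alone, since a long tail can shift the average.
2. Plot pLDDT along the sequence. Values above 90 indicate high local accuracy, and values from 70 to 90 usually mean a sound backbone. Treat 50 to 70 cautiously. Long stretches below 50 are often disordered.
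3. Inspect the PAE plot. A compact domain should form one block of low error, whose edges help locate your boundaries.
4. Superimpose the five models and check that they agree on where the first and last secondary structure elements lie.
5. Compare those positions with a family alignment and any solved homologues. Check whether each tail is a chloroplast transit peptide, which you would normally leave out.
6. Place the boundaries a few residues outside the confident domain, without cutting a helix or strand. Try two or three lengths and test for soluble expression.

You do not need Rosetta for this decision.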